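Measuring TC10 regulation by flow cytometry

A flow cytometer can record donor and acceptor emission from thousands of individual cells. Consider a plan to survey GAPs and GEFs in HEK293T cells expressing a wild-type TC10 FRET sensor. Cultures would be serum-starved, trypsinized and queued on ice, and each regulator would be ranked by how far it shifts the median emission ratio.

Collecting more events cannot reveal a decrease in a signal already at its minimum. HEK293T suspensions prepared this way give baseline TC10 readings in cuvettes, and a cytometer would receive the same cells. Genuine GAPs would therefore rank as inactive. Fixed, attached monolayers, by contrast, read nearly fully active.

Divide the survey accordingly. Measure GAPs in the plate, using unstarved cells fixed in place, and seek ratios below sensor alone, with p50RhoGAP confirming the response. Reserve the suspensions for GEFs, whose effects have room to show above matched sensor-only cells.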